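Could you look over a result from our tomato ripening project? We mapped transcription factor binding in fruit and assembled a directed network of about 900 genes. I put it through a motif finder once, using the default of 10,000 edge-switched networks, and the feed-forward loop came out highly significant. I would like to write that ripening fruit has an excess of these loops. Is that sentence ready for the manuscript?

Not yet. Successive edge-switched networks can stay so alike that another run shifts your p-value by orders of magnitude. Nobody knows how common this is, so check yours. Launch four or more differently seeded runs, overlay their loop-count histograms, and compare centers, widths and verdicts. Should they conflict, switch more before and between samples. If that fails, call significance unresolved.

Also check what your finder tests. Many divide loops by all connected three-gene subgraphs, a total that randomization alters. That share can be enriched while the count is depleted, so claiming more loops requires testing counts.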